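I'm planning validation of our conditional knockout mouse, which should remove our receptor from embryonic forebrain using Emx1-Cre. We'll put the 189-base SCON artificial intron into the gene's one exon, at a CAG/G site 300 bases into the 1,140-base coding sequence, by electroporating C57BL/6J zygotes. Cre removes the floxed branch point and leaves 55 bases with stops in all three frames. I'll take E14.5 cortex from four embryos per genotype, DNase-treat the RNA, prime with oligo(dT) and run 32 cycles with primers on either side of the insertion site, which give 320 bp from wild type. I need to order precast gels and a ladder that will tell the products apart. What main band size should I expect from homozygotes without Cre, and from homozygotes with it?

Without Cre, the product depends on whether the artificial intron is spliced. Retention would give 320 plus 189, or 509 bp. A naturally intronless gene might seem a doubtful host, but the cassette supplies its own donor, branch point and acceptor, and CAG/G is a favourable exon context. With at least 300 bases upstream, there is no evident obstacle to accurate splicing, which restores the 320 bp product.

After Cre, the remaining 55 bases lack the branch point and are too short to make an efficient mouse intron. They should stay in the message, giving 375 bp. Cryptic splicing is possible, but nothing stated suggests it.

The premature stops raise the question of whether nonsense-mediated decay would remove that band. Efficient decay generally depends on an exon junction downstream of the stop, and this transcript has none once its only intron is disabled. The lengthened 3′ untranslated region could reduce its abundance somewhat, but it should remain polyadenylated and detectable at 32 cycles.

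Unrecombined cells could also compete. However, Emx1-Cre acts from about E10.5 in the progenitors that produce most of the E14.5 cortex. Interneurons, vessels and meninges escape, so they may contribute a weaker 320 bp band if they express the receptor. Recombined genomic DNA would also give 375 bp, and although DNase makes this unlikely to matter, size alone would not reveal it.

The expected main bands are therefore 320 bp in homozygotes without Cre, the same as wild type, and 375 bp in homozygotes with Cre. Confidence is high for the sizes and lower for the strength of any residual 320 bp band. Precast 2% agarose gels and a 50 bp ladder will separate them well, with a control lacking reverse transcriptase run alongside.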